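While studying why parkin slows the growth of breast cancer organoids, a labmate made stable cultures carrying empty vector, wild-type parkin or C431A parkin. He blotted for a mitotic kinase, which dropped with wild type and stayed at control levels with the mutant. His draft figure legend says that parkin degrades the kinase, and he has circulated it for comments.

The legend goes beyond the blot. Pure transcriptional repression could give this pattern, since altering C431 can disable that function too, and alanine cannot be assumed safe. He should retain the cysteine and attach an N-terminal nuclear export signal, then verify redistribution and match wild-type expression to the fusion. If kinase mRNA and protein both rebound, repression is likelier, though nuclear degradation remains possible. If only the mRNA rebounds, both mechanisms probably operate. Support for this design is sparse, so he should confirm with promoter and turnover assays.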